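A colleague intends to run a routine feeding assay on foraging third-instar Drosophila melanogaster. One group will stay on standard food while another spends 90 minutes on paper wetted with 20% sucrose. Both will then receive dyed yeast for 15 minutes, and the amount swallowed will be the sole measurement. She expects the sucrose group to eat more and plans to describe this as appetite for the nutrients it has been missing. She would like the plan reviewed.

The readout is yeast intake alone, and that makes her interpretation sound. This sucrose treatment also leaves larvae thirsty, which causes trouble when a behavior such as faster crawling is put down to protein hunger. A claim of that kind needs a water rescue with matched handling, but she is making no claim about movement.

Yeast intake has its own support. It also rises in larvae starved on water-soaked paper, which drink normally, so the extra eating does not require thirst. It stays normal on complete food containing 20% sucrose, so the sugar does not produce it when nutrients are present. Together these facts tie the appetite to what the diet lacks.

She can proceed as follows.

1. Collect third instars that are still feeding in the food, and divide each batch between the treatments so that age and rearing match.
2. Prepare sucrose at 200 g/L and soak the paper. Hold one group on it and the other on standard food for 90 minutes at the same temperature.
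3. Rinse both groups briefly and in the same way, so that neither carries its previous diet into the assay.
4. Offer both the same preparation of dyed yeast for 15 minutes, staggering the starts to keep the timing exact.
5. Wash dye off the body surface and quantify what was swallowed, using the same method for both groups. For an absorbance reading, subtract the background from larvae given undyed yeast.
6. Express intake per larva, repeat with independent batches, and compare each deprived group with its fed siblings.

The plan is approved as written. She should report a rise in yeast intake as increased appetite for missing nutrients, and use it as a reasonable measure of protein appetite.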